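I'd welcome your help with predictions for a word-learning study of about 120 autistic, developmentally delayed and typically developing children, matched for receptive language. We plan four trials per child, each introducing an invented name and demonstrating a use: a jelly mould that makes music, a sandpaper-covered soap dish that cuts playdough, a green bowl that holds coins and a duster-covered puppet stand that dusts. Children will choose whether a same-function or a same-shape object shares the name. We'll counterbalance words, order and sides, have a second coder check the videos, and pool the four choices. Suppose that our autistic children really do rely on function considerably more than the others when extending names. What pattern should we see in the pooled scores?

The bowl and jelly mould stand out as things children may already recognise, and knowing a name or use for an object can affect how they treat a new label. To overturn your prediction, though, familiarity would have to push the groups in different directions, strongly enough to cancel a considerable difference. Every child sees the same objects, and matching on receptive language makes large differences in knowing a word like "bowl" unlikely. Any effect should mostly shift those trials for everyone. Even if both became completely uninformative, the other two would preserve roughly half the gap, in the same direction.

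You should therefore see more function choices, and correspondingly fewer shape choices, in the autistic group than in either comparison group. For illustration, autistic children might average 2.5 function choices out of four, against 1 to 1.5 in the others. Individual scores will overlap, but with roughly 40 children per group, a gap like that should be clear. Whether the autistic mean exceeds the chance score of two depends on how strong their preference is in absolute terms.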